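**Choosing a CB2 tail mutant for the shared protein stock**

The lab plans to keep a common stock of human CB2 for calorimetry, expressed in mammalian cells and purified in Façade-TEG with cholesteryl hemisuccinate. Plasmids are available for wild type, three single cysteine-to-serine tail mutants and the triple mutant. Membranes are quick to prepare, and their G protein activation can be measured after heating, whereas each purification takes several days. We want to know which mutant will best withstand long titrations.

One of these substitutions, C313S, removes the palmitoylated cysteine, and the stock will be used outside a bilayer. This single mutant behaves much like wild type in membranes but is strongly destabilized in our detergent. Its neighbor C320S has an apparent melting temperature about 8 °C below wild type in membranes, yet is nearly as stable as wild type when purified. Purifying only the membrane winners would keep the worse of the two.

1. **Express all candidates alongside wild type in one cell batch.** This keeps differences between cultures from being mistaken for effects of a mutation.

2. **Set aside membranes, and purify every candidate into the stock detergent.** Include those that look poor in membranes. This step matters most, because a construct dropped now never gets to show its stability in detergent. Budget one purification for each.

3. **Keep CP-55,940 at 10 μM in all samples.** The agonist stabilizes CB2, so unequal amounts would distort the comparison.

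4. **Save an unheated portion, and hold replicate purified samples at 42 °C.** Withdraw aliquots onto ice at the same times for every construct. All the tail mutants are active before heating, so starting activity alone will not expose a fragile one.

5. **Assay G protein activation and calculate the fraction remaining.** Subtract background, and divide each heated reading by its own unheated reading. This prevents a higher yield from passing for greater stability.

6. **Compare each mutant with wild type in membranes too.** Match ligand, heating protocol and assay, and see whether its standing changes between formats by more than replicate scatter. Agreement vouches only for the mutant tested. The third-cysteine mutant and the triple mutant behave consistently in both formats, even though C313S and C320S do not.

7. **Decide from the purified samples.** The calorimeter will hold receptor in detergent, so make the stock from the mutant that keeps the greatest share of its activity there.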